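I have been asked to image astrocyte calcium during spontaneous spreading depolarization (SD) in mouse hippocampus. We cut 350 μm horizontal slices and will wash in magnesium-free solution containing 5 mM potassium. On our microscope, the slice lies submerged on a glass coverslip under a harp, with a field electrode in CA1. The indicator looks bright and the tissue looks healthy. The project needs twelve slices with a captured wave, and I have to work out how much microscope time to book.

The coverslip is what I need to change. It lets solution pass over only the top face, and under those conditions I should expect SD in about one mouse slice in five. With flow on both faces, that becomes about four in five. Better oxygenation is the likely reason, although it is unproven.

Slices needed equal slices wanted divided by incidence, so I am choosing between 12/0.2 = 60 recordings and 12/0.8 = 15. I will raise the tissue on a mesh and perfuse above and below at 5–7 mL/min and 32°C. Spare rats cannot fill gaps in the schedule, since their submerged slices mostly give seizure-like events and hardly any SD.

I will also move the electrode and imaging field to CA3, because only about half the waves reach CA1. Each recording gets a full hour, as first events take around 35 minutes. To count as SD, an event needs a negative DC shift of a few millivolts and a slowly travelling transmission increase.

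These yields come from one laboratory, so I will check ours before booking the remaining sessions.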